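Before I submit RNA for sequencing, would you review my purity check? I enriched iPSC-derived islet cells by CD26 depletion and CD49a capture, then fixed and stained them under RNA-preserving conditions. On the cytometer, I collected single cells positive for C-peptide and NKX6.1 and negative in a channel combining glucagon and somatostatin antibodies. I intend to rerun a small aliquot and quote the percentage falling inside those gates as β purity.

A hasty answer would misdescribe your sample as carrying δ cells simply because it passed over CD49a beads. That concern applies when the bead fraction goes directly into a bulk assay, since δ cells can be captured too and remain unidentified without a somatostatin stain. Your final sort required C-peptide and rejected somatostatin-positive cells, so it already excludes them. Your planned reanalysis is the right check.

Flush the sample line, then run the aliquot with the original settings and gates. Use your usual single-stain and negative controls to confirm that each antibody separates positive from negative cells. Divide the number of C-peptide-positive, NKX6.1-positive cells lacking glucagon and somatostatin by all intact single cells, and confirm that doublets are rare. Report that percentage with the gating scheme, check RNA quality and submit the samples. No additional stain or δ correction is needed.

Experience with the beads alone varies among labs. Should you later drop the cytometer step, count C-peptide-only and somatostatin-only cells in your own bead fraction.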